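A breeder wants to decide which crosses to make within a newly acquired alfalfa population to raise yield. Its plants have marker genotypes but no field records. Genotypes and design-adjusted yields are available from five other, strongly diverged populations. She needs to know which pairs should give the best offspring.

Under additivity, offspring average their parents' breeding values, so choosing crosses requires ranking parents. Summing small random allele effects a over centered genotypes X gives u = Xa. Hence y = μ + u + e, with Var(u) proportional to XX′. Cross the plants with the highest predicted u.

Population differences in allele frequency already enter through X. Fixed population means absorb that information, plausibly explaining their usual cost in new populations. Unshrunk principal component slopes can occasionally extrapolate disastrously. Random folds never demand such extrapolation. Evidence is mixed, so score accuracy within wholly omitted populations, keeping only μ fixed unless additions consistently win.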